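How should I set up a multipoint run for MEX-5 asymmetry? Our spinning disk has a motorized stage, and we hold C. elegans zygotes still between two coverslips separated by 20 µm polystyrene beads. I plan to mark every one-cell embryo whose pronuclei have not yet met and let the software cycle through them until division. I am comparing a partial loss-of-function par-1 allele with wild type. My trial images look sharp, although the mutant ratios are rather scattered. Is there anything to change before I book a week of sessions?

Change which embryos you mark. A zygote is roughly 30 µm thick, so a 20 µm gap squeezes it, much as an agarose mount does. Wild type usually copes, but a weak polarity mutant can behave inconsistently when squeezed while it is still setting up its axis. Using the same beads for both strains cannot cancel an effect that mainly one of them feels. Your criterion admits those young embryos, because both pronuclei are visible before migration starts.

Let polarization happen in the mother, and run each session like this:

1. Have the acquisition program and bead suspension ready before dissecting. Mount immediately, and note when the second coverslip goes on.
2. Survey the embryos straight away in brightfield, logging each one's stage and the time elapsed.
3. Mark a position only if the maternal pronucleus is already traveling toward the paternal one, or the zygote is older but has not passed nuclear envelope breakdown. Decide before turning on the laser, for both strains.
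4. Skip younger or doubtful embryos, including any that might have started migrating during your survey. Do not return for them later. If the slide has none you can use, cut more worms.
5. Capture the midplane at envelope breakdown. Analyze any pronuclear meeting frames separately, since shallow gradients may decay in mitosis.
6. Take a broad lengthwise intensity profile, normalized to embryo length. Compute (A − B)/(P − B) from fixed anterior and posterior windows, A and P, with B measured in untagged embryos.

Afterward, plot the ratios against stage at mounting. If your youngest accepted mutants are offset or noisier, adopt a later cutoff for both strains and confirm it on fresh embryos.

This precaution rests on experience with a single par-1 allele, and the size and direction of the effect are unknown. You can test yours by deliberately mounting some early and comparing their mean and spread with late mounts at the same landmark.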